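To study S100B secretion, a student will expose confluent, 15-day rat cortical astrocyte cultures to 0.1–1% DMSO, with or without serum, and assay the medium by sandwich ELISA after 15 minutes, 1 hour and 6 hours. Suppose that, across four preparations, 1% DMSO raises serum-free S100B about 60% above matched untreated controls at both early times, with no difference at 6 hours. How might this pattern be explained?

I start from what the ELISA measures, which is the S100B accumulated in the medium, less whatever has been taken up or degraded. An early lead can disappear if the controls keep releasing protein. For illustration, 1.6 units against 1 is a 60% rise, but after both gain another 5 units, the gap is only 10%.

Could the extra protein be leakage? Astrocytes hold much more S100B than they release, so a little damage could matter. But 1% DMSO for 15 minutes is well below the exposures that usually permeabilise or kill cells, and continuing injury should widen the gap by 6 hours. A brief leak isn't strictly excluded, and early LDH or propidium iodide measurements would check it, but I think it unlikely.

I also wonder whether DMSO alters the ELISA, since the controls and standards lack it. It would need to inflate the signal by 60%, which is implausibly large at 1% or less, and a proportional bias should still appear at 6 hours. Medium replacement and serum withdrawal can themselves stimulate release, but the matched controls share both.

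My best reading is that 1% DMSO causes a rapid, transient increase in S100B secretion, largely within the first hour. The response then subsides, or a readily releasable pool runs down, while basal release lets the controls catch up. A brief rise in intracellular calcium is a plausible trigger, although these data don't establish it. I would test that by seeing whether BAPTA-AM blunts the 15-minute increase.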